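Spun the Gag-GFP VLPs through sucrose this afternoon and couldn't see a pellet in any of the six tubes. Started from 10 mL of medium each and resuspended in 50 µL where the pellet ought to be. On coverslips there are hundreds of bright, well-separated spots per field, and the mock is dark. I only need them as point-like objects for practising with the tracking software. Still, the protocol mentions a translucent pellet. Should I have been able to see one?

No, not from 10 mL. That much medium usually yields so little VLP material that the pellet is invisible, especially after a sucrose cushion has removed most of the serum protein and debris. Visible pellets are more typical of larger preps.

Hundreds of bright spots with a dark mock show that you recovered what you need, and well-separated spots are ideal for tracking practice, so go ahead. Keep a working aliquot at 4 °C in the dark for the next few days and freeze the rest in small aliquots at -80 °C. If particles stuck to the glass are too still to be useful, image some in suspension in about 50% glycerol, which slows diffusion enough to make them easier to follow.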